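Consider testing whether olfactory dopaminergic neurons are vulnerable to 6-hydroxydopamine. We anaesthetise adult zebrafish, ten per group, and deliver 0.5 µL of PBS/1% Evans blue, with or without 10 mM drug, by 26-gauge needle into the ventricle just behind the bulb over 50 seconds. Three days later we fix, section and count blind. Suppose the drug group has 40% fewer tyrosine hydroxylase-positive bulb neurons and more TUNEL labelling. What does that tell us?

The 6-hydroxydopamine method was developed in mammals and relies on catecholamine transporters concentrating an oxidising compound inside neurons. Zebrafish bulb dopaminergic neurons express the dopamine transporter, and the bulb lies next to the injection site, so uptake and access are both plausible.

The method also assumes a brain that is large relative to the injection. Here a needle roughly 0.46 mm wide approaches the size of the bulb, so trauma, fluid or dye could kill nearby neurons. However, controls receive all three. To explain a 40% deficit, injection damage would have to be consistently much worse in the drug group, which is unlikely with identical delivery.

Counting also assumes that tyrosine hydroxylase marks surviving cells, whereas bulb neurons can reduce its expression when stressed or deprived of sensory input. That could inflate the deficit, but reduced expression alone would not increase TUNEL labelling. Three days also leaves little time for regeneration to replace lost cells.

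The result therefore supports vulnerability of olfactory bulb dopaminergic neurons to 6-hydroxydopamine, beyond any injection injury, with cell death probably contributing. The 40% describes the loss of marker-positive neurons, and does not establish that all of them died or that other cell types were spared.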